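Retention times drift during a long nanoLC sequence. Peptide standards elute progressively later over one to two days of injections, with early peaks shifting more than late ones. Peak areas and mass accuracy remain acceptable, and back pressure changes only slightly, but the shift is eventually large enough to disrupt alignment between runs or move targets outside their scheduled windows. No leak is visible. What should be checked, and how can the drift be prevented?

The likeliest cause is acetonitrile evaporating from a premixed mobile phase, especially solvent A or the loading solvent. Early peptides are most sensitive to the starting organic content, so they move most while pressure barely changes. Replace the solvents, purge, equilibrate and rerun the standard. If retention returns to its original values, the solvents were responsible.

To prevent it, use caps with inlet valves, keep bottles away from warm exhausts, and avoid continuous sparging or topping up. Making A simply 0.1% formic acid in water removes its acetonitrile loss altogether, although you will need to adjust the gradient. Replace B regularly too.

If fresh solvent does nothing, check for low flow or underdelivery of B. Nanolitre leaks evaporate before you can see them, so run the pump leak test and flow sensor calibration, then remake suspect fittings or replace a worn rotor seal. A later solvent front points to a flow problem.

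Next, compare retention with room temperature, since cooling delays elution, and hold the column at 40 to 50 °C. If the drift persists, equilibrate with at least ten column volumes, condition with a few matrix injections, and try a new trap before replacing the column.

Meanwhile, add retention standards to every sample and widen the scheduled windows, or use real-time retention correction if your instrument offers it.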